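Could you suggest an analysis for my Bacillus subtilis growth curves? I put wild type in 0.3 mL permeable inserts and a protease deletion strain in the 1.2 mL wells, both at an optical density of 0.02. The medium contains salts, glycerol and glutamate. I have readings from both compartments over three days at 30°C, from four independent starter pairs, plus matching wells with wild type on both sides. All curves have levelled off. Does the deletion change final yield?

An ordinary yield comparison will answer this. Non-producers can drag both strains down when an essential nutrient is available only through a shared enzyme. On protein, your starting share of 80% mutants could have prevented measurable growth. That effect varies among labs and organisms, and would need checking across ratios and substrate levels. Your cells take up glutamate and glycerol directly, however, so their food does not depend on protease. Keep your layout and use the data you have.

First, subtract the medium blank and plot each curve. Take the mean of the plateau readings as that compartment's yield.

Next, compare the mutant in the outer well with wild type in the matching outer well, which keeps volume and position alike. Calculate the log of the mutant-to-wild-type yield ratio for each starter pair.

Finally, average those four values, calculate a 95% confidence interval using the t distribution with three degrees of freedom, and convert back to a ratio. I would expect a value near one, because protease costs little in such medium.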